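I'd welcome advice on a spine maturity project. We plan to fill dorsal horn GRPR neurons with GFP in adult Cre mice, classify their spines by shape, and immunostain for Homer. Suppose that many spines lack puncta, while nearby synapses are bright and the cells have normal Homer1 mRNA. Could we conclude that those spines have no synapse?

You would be inferring that a structure is absent because its marker is. That requires the marker to be reliable in that particular cell type. Neighbours only show that staining works elsewhere, and a transcript doesn't guarantee detectable protein at a given site.

Here both controls are known to mislead. Many excitatory synapses on mouse GRPR neurons have barely detectable Homer despite bright neighbours and undiminished mRNA, for reasons still unknown. You could be calling innervated spines immature.

Score them with Cre-dependent viral PSD95-tagRFP, injected together with the GFP vector about 18 days before perfusion. Use only dendrites expressing both, and stain some sections for Homer to see what it misses. Overexpressed PSD95 can itself change synapses, so compare spine density with fill-only controls. Count a spine as synaptic when its tagRFP punctum faces a glutamatergic bouton.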